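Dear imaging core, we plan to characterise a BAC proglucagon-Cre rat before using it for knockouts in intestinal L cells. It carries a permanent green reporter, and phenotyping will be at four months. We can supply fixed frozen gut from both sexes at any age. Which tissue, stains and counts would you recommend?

You are carrying a cell-type label into another species, where it may select populations that nobody has catalogued. Even changing tissue can do this: a sorting rule for spinal glial progenitors collects mainly neurons from embryonic rat dorsal forebrain. Any extra cells selected by your Cre would lose the gene too, and their effects would pass for L-cell biology.

In mice, BAC proglucagon-Cre marks hormone-negative mesenchymal cells inside villi. They emerge postnatally, have no proven origin and can apparently drive knockout phenotypes. Rats may differ, so check directly. Send four-month tissue, including proximal duodenum, for GLP-1, vimentin and α-smooth muscle actin staining. We will score epithelium and lamina propria separately across many villi, and report the fraction of villi with labelled cores.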